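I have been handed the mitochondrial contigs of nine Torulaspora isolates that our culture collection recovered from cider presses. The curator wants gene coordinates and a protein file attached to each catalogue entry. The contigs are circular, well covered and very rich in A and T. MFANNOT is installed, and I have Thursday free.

These are relatives of Saccharomyces, so my hand goes to table 3. But that setting also influences where genes begin. It lets MFANNOT initiate at AUA, which has no established starting role in yeast mitochondria and is plentiful in AT-rich flanks. I would be cataloguing false N-terminal extensions, all neatly in frame.

I'll get the coordinates with `-g 4` instead. The stops are identical and UGA remains tryptophan, so no gene will be cut short by the switch.

Translation is a second decision. I'll join the exons and infer the code with Codetta. If CUN means threonine, I'll replace MFANNOT's proteins with my own table 3 translations, using a custom version if AUA appears to remain isoleucine. If CUN means leucine, table 4 serves throughout. Inference is shaky for rare codons, so I'll look at conserved alignment columns too.

Before the curator gets anything, I'll confirm AUG starts, compare N-termini with curated homologs, inspect intron boundaries and make each record name the code I translated with.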